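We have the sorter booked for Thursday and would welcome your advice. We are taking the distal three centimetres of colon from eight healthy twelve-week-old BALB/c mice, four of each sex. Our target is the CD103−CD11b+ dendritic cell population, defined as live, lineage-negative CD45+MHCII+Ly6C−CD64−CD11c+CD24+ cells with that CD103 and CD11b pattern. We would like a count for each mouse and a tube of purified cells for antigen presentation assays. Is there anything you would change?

I would add one final plot, CD14 versus CD26. Around 30% of the usual colonic gate is CD14+, and your distal segments are rich in both contributors: true DCs and macrophages without CD64, F4/80, CD88 or CX3CR1. As written, your sort collects both. Gating out CD14 would sacrifice those DCs.

Before Thursday, titrate CD14 and CD26 on separate channels, and add CD88 to your Ly6C and CD64 exclusion if possible. Prepare staining controls for both new axes.

On the day, follow your hierarchy down to CD103−CD11b+. Use CD103+ DCs to confirm the CD14−CD26+ position and conventional macrophages to confirm CD14+CD26−. Collect CD14−CD26+ conventional DCs and CD14+CD26+ colon-specific DCs, preferably apart. Send the CD14+CD26− macrophages to a third tube.

Afterwards, obtain each mouse's DC count by multiplying its parent count by its own proportion in the two DC gates.

Just one laboratory has described this split, so test spare cells with zymosan. The third tube should ingest it avidly, and the DC tubes only weakly.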